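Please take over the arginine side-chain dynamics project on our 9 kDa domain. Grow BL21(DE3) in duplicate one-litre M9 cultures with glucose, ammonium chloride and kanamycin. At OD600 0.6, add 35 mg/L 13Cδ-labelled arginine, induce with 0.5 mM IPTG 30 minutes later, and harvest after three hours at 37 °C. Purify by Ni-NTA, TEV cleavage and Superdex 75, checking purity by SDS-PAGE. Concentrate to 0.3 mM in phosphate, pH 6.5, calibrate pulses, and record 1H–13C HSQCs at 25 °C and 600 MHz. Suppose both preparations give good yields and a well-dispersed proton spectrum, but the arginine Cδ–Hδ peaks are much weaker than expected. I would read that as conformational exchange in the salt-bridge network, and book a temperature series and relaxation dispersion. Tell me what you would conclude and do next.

Weak Cδ–Hδ peaks could mean either that the signals are broadened or that few arginines carry carbon-13, and the observations so far need weighing against both. Good yields and a dispersed proton spectrum argue against unfolding or gross aggregation. A 9 kDa domain at 0.3 mM should give ample signal at 600 MHz with calibrated pulses. These protons are bound to carbon, so solvent exchange at pH 6.5 is not a concern.

None of those checks measures incorporation. Adding a small amount of labelled amino acid works best when the cells cannot make it, or use it almost solely for protein. BL21(DE3) makes its own arginine and also decarboxylates it to supply polyamines. Added arginine does suppress biosynthesis, and plentiful ammonium limits its use as a nitrogen source, but suppression lasts only while the supplement does. Your 35 mg/L is only about 0.2 mM. As a rough estimate, making 0.3 to 0.6 g of total protein per litre takes 15 to 35 mg of arginine, before any diversion to polyamines. The label could therefore run out during induction, after which the cells would continue making well-folded protein with unlabelled arginine from glucose. Duplicate cultures would share that shortfall.

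Exchange remains possible, but it would usually affect particular residues, leaving exposed, mobile arginines sharp and strong. General weakness fits low enrichment better, especially if the peaks are narrow. A temperature series would be an indirect test, since tumbling and linewidths also change with temperature.

I would not yet conclude that the salt bridges are exchanging. I think low enrichment is the likelier explanation, though I am only moderately sure. Before booking spectrometer time, I would measure incorporation by mass spectrometry of arginine-containing peptides against an unlabelled sample. If it is low, I would remake the protein with several times more labelled arginine, replenished during induction. If it is high and particular peaks are broadened, your temperature series and dispersion experiments would be justified.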